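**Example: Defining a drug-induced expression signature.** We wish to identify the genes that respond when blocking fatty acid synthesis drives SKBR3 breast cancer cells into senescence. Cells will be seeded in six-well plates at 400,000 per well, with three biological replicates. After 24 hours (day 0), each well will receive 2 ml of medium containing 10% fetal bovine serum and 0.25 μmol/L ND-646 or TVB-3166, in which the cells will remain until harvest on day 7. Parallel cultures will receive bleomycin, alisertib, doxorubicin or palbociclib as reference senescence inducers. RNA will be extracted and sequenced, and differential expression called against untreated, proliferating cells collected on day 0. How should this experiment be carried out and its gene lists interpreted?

I'll start with whether 2 ml can support these cells for a week. SKBR3 cells double roughly every two days, and lipid synthesis inhibitors are unlikely to arrest them immediately. One or two doublings would give around a million cells, approaching confluence in a well of about 10 cm².

Depending on the medium, I have roughly 20 to 50 μmol of glucose. At a rough consumption of 5 μmol per million cells per day, the week uses 25 to 35 μmol, much or all of the supply, while lactate could reach 20 mM or more. The 3 to 8 μmol of glutamine is also being consumed and decomposing. Arrested cells keep metabolising, so senescence would not prevent this. The day 0 cells have experienced none of it, and starvation, acidity and crowding can all suppress proliferation genes and induce stress genes, just as senescence does. Overlap with the reference drugs would not reassure me, because those cultures age too.

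I also wonder about serum lipids, which can bypass the drug block. Only 0.2 ml of serum supplies each well, so their depletion may strengthen the drug response. Feeding could therefore weaken the phenotype, which I would need to check.

As written, I expect the lists to mix drug responses with substantial culture-age effects, and I would not call them a senescence signature. I would seed more sparsely, replace medium and drug every two days or so, and monitor glucose and pH. I would compare against vehicle cultures on the same feeding schedule, kept subconfluent and harvested on day 7, and add a dense or serum-starved control to identify quiescence genes. An unfed, overgrown vehicle well alone would be a poor match. Finally, I would confirm senescence by β-galactosidase staining and persistently low EdU incorporation after washout and replating, keeping as the signature those changes shared by both inhibitors that the quiescent control does not explain.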